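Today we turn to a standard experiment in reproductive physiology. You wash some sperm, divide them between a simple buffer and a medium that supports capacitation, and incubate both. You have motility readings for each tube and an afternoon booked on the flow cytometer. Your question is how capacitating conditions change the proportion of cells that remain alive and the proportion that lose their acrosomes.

Ask yourselves which cells the instrument will actually count. Given albumin, calcium and bicarbonate, the swimmers stick together head to head, while the dead tend to drift free. Draw your gate around single sperm and you have selected for death. With live staining, expect integrity to read some twenty to thirty points too low, and total acrosome reaction too high.

Could you just force the clusters apart? You would damage the very membranes you came to measure. So remember the order: stain, fix, disperse. Half an hour with a fixable viability dye records who was alive. Two percent paraformaldehyde preserves that record. Now you can wash, treat with one percent Triton X-100 for ten minutes, wash again, and add Accumax and FITC-PSA. These cells are permeable, so intact acrosomes shine brightly.

Then subtract percent motile from percent intact. You should get about zero or more, and a strongly negative answer sends you looking for clusters. That subtraction matters especially beyond horses or past two hours, where the method still needs validating.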